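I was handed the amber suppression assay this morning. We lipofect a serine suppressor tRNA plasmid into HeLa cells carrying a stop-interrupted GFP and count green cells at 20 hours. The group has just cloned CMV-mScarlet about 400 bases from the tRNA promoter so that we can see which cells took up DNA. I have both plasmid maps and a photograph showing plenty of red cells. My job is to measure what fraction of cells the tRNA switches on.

First, I will return to the tRNA-only plasmid and supply mScarlet separately, after checking the backbone for mammalian resistance cassettes. Strong Pol II transcription on the same molecule can lower Pol III output enough to cost me most of my green cells, perhaps leaving under 2% at harvest.

The photograph cannot reassure me, because the red fraction and the brightness of the remaining green cells can both stay normal. Flipping the marker would probably waste a week, since tandem and convergent layouts both suffer.

My pilot needs the tRNA alone, the new clone and the two-plasmid mixture, at equal copies with promoterless filler. Marker alone will give me the background, and a clone with inactive CMV will separate transcription from size. At 12 and 20 hours, I will record green cells as a percentage of all live cells, keeping brightness in its own column.

The evidence for this effect is narrow, so I must confirm that the mixture really preserves readthrough. Until then, I will plate enough to tolerate tenfold fewer positives.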